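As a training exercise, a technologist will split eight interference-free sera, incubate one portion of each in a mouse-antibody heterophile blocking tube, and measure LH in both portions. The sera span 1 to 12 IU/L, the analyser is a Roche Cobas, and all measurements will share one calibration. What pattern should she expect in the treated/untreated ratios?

Model answer. Adding antibodies to an antibody-based test raises the question of whether the test will react to them. On Beckman Access/DxI, these tubes produce false 2- to 40-fold LH rises in a substantial minority of sera. That probably depends on the goat anti-mouse complexes on Beckman's particles meeting the blocker's mouse antibodies.

Her measurements, however, are on the Cobas, which captures with streptavidin-coated particles and whose LH results are barely altered by the same treatment. Her sera also contain no interference to remove. She should expect ratios clustered near 1, with ordinary analytical scatter, and can carry out the paired comparison exactly as planned.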